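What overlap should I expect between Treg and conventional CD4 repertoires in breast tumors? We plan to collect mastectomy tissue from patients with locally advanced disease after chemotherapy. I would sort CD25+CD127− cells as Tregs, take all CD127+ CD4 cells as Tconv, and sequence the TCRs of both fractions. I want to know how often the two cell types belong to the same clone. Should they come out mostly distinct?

Best answer: Expect some sharing, and your gates may raise it. Your Tconv fraction includes CD25+CD127+ cells. In tumors like yours, these can resemble activated Tregs, with high FOXP3, CCR8, LAYN and CTLA4 expression, and can share clones with both Tregs and Tconv. If you call them conventional, every clone they share with Tregs is scored as a Treg–Tconv clone, even when no CD25− cell carries it.

Here is how to find out how much that matters.

1. Sort three populations: CD25− Tconv, CD25+CD127− Tregs and CD25+CD127+ cells. If cells are scarce, index-sort all CD4+ cells, so that each cell's surface phenotype is linked to its transcriptome and TCR.
2. Stain an aliquot for CD4, CD25, CD127, FOXP3, CCR8 and CTLA4, and compare the three gates within each tumor. If the double-positive cells match the Tregs, call them Treg-like. Two peaks suggest a mixture.
3. For each patient, calculate overlap between Tregs and CD25− cells. One simple measure is the number of clonotypes in both divided by the number in either.
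4. Pool the double-positive cells into Tconv and calculate it again. A clear change in either direction means that your result depends on the gate.

Don't expect the first figure to be zero, because substantial Treg–Tconv sharing can remain after separation.

A Treg-like profile establishes neither suppression nor lineage, since activated Tconv can transiently express FOXP3. The cells might be converting Tconv, or they might be established Tregs carrying some CD127, perhaps mixed with activated Tconv. If they do come from Tconv, the extra overlap reflects real common origin, but pooling still hides which cells carry it.

Report both figures, list the double-positive cells as their own population, and count them as conventional only if they match the CD25− cells from the same tumor.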